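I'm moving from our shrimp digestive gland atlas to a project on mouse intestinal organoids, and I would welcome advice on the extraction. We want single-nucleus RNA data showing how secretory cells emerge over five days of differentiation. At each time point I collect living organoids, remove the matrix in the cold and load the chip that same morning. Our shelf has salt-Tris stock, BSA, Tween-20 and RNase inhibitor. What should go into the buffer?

Use all four, with Tween-20 at the usual 0.03%. You may have seen detergent left out for frozen shrimp digestive gland. There, freezing and thawing in buffer liberates the nuclei, and added Tween can degrade them beyond use. Your organoids are also delicate digestive material, but they enter the buffer alive. Their membranes still have to be opened.

1. Suspend the washed organoids in 1 mL of cold Tween-salt-Tris with BSA and RNase inhibitor.
2. Keep them on ice for five to ten minutes, pipetting at intervals to break up the epithelium.
3. Strain away the remaining clumps and dilute with buffer lacking Tween.
4. Collect the nuclei at 500 g for five minutes at 4°C, resuspend them and count.

Rehearse on a surplus well and inspect the stained product. Nuclei that remain within cells call for more lysis, whereas torn outlines call for less. Check a late time point as well as an early one, since differentiated cells may open at a different rate.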